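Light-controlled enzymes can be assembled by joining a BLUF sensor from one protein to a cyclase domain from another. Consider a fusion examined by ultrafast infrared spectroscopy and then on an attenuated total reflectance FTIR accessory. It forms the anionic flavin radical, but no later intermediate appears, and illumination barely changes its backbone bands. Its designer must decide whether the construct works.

Most people would first count two negative spectra and discard the fusion. Yet its catalytic efficiency could be nearly normal. A yield too low to detect per pulse can accumulate under steady light, while molecules already active in darkness cancel out of difference FTIR. Instead, look for even a slight visible flavin red shift during sustained illumination. Whatever you see, measure dark and continuously lit rates across ATP concentrations, comparing dark activity, kcat and kcat/KM with the parent cyclase. Evidence for such hidden activity is sparse, so let the assay decide.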